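One measured property cannot distinguish things that happen to share it. In infected immune cells, the cell-death protein gasdermin D can be cut into two fragments of almost equal size, only one matching the pore-forming form. Different antibodies recognise both, so changing antibody can simply repeat an overestimate of activation.

Fungal extracts can similarly contain a compound that moves with the plant hormone auxin on a chromatography plate. Going by distance alone, one would report hormone where none may be present, and running more plates would only reproduce the mistake.

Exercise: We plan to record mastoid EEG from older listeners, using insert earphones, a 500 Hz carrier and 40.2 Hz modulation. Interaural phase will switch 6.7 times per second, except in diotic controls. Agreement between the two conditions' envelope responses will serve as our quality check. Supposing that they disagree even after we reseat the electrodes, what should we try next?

Solution: This check also relies on one address having one resident, and repetition cannot expose a second. The 40.2 Hz bin is our band or spot. It holds both the envelope response and, during switching, the sixth harmonic of 6.7 Hz. We might keep repairing a faultless recording. A longer gel run can resolve protein fragments, but no epoch length resolves identical frequencies.

Expect the switching condition to read slightly high, contrary to the dip that can follow an isolated phase change. The harmonic is the suspected cause. Look at 33.5 and 46.9 Hz for switching-only peaks about as large as the disagreement. Then double the modulation rate to 80.4 Hz, where the weakened harmonics should leave a fairer quality check.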